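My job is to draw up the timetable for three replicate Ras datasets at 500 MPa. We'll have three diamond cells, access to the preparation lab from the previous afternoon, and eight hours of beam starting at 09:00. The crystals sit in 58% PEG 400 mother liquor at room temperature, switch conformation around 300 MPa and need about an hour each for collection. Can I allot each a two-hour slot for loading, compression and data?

Those slots assume that getting to pressure is mere travel time, even though the material reorganizes on the way. An array of molecules probably changes state cooperatively only if given many hours. Pushed on regardless, it can become a mixture too irregular to diffract.

For us that point comes at 300 MPa, and continuous compression through it kills Ras diffraction. Replication won't protect me, since all three crystals would get the same treatment. I'd come home with three failures and a persuasive but false case that 500 MPa is too high.

So the timetable has to be built around a night spent well below the transition. Nobody has established the minimum wait, and I won't gamble on a short one. I'll load all three cells the afternoon before and have them near 200 MPa by 20:00, 21:00 and 22:00. Starting their climbs at 09:00, 11:00 and 13:00 gives holds of 13, 14 and 15 hours, all within the recommended 12–16. Each cell gets a fresh pressure reading first. Six steps of 50 MPa, 5–10 minutes apart, should take up to an hour, though that pace is a guess. The last two beam hours stay free in case the cell dimensions are slow to settle.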